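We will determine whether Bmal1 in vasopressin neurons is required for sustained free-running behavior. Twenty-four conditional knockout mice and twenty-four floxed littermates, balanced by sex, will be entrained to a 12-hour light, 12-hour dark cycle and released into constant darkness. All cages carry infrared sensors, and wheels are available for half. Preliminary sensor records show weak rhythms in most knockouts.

**Prediction.** We expect most knockouts without wheels to stay weakly rhythmic. On wheels, we expect split, long-period activity that gives way to arrhythmicity in most animals after approximately 10–20 days, even though wheels produce crisp records in normal mice.

**Primary analysis.** Wheels will be randomly allocated within genotype, and darkness will last 30 days. Individual chi-square periodograms will cover days 1–10 and 21–30. We will report fractions rhythmic with exact binomial intervals, comparing genotypes only within an assay and window. Full-length periodograms will not determine persistence, as early cycles can mask later failure.

**Quality checks.** Littermates must score as rhythmic in both windows. Knockouts with too little running will be listed as unscorable, and actograms will establish when rhythms disappear.

**Interpretation.** Arrhythmic running with rhythmic motion will suggest an output defect. Failure of both measures restricted to wheel cages will implicate wheel access, whereas failure in both housing groups will implicate extended darkness. None of these proves that the central clock has stopped. Existing evidence is sparse and differs between laboratories, so the analyst must test our prediction against the parallel groups.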